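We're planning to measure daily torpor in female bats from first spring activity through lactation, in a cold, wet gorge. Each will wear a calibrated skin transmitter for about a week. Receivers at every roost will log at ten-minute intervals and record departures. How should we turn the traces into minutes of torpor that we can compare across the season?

Most people would fret about missing data, but receivers at every roost should keep daytime gaps small.

The harder matter is that you must define normal from the same record you are judging. Any such correction carries its own errors into the answer when the yardstick doesn't behave as assumed. Scaling RNA counts by total reads, for example, creates false trends in genes that don't follow the total. Your yardstick is each bat's supposedly warm temperature. If it slips downward in spring, so does the cutoff, and you lose torpor just when it may be commonest.

Avoid both the mode and the pre-emergence reading, because bats in cool climates can stay cold for days and even register cold skin as they leave. Pool each bat's week, subtract 3°C from the 80th percentile, and sum all runs of two or more readings below that. This is a working convention, still unvalidated. Check on each plot that the percentile falls among warm readings, which requires more than about a fifth of the record to be warm.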